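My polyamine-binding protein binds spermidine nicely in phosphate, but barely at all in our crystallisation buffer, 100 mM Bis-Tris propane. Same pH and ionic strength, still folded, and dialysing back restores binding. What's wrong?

Bis-Tris propane is very probably competing for the binding site. It is a diamine that resembles part of spermidine, and at 100 mM even weak binding would swamp your ligand. That fits a folded protein whose activity returns on dialysis.

To confirm it, measure spermidine binding in phosphate with 0, 1, 10 and 100 mM Bis-Tris propane, holding pH and ionic strength constant. Competition will raise the apparent Kd roughly linearly with buffer concentration. Check binding in the replacement buffer too, which will show whether phosphate itself was helping.

For crystallisation, you have a few options:

- I'd switch to MOPS near pH 7, or MES or cacodylate near 6.5, and microseed from any existing crystals. HEPES is worth testing at higher pH, but avoid Tris and Bis-Tris at first.
- Phosphate at 20 to 50 mM is your proven choice for binding, though it readily gives salt crystals, especially with magnesium or calcium.
- If crystals only grow in Bis-Tris propane, reduce it to 10 to 20 mM and preincubate the protein with 5 to 10 mM pH-adjusted spermidine. Keep spermidine in the cryoprotectant too.

If you already have data from this condition, inspect the pocket carefully, since bound buffer could be mistaken for spermidine.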